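Dear colleague,

An early effect can be cleared or overtaken while we wait to measure it. When certain lipid medicines are digested in a flask, aqueous drug falls sharply within minutes, possibly because the fluid temporarily cannot hold it. It then partly returns, so the closing sample conceals much of the drop.

Likewise, natural killer cells in oxygen-starved blood cultures make less interferon than controls at three days, but more at seven, probably because the controls divide and lose output. Both endpoints give a false impression of the beginning.

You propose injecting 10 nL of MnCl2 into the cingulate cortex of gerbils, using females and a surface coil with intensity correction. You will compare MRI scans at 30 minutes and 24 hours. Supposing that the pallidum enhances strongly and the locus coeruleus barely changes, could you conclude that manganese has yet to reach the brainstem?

You could not, because nearly the whole journey goes unwatched. Your last scan is that closing sample, and your two regions could have changed places like the two cultures. You might report slow arrival when you had witnessed departure.

In mice, the more distant locus coeruleus is already enhanced at six hours and falls by 24, probably as the cortex empties. The nearer pallidum and nigra keep gaining, possibly through relays. To find out whether gerbils agree, add scans at 2.5 and 6 hours and track the source. Early brainstem enhancement followed by a fall would rule out late arrival.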